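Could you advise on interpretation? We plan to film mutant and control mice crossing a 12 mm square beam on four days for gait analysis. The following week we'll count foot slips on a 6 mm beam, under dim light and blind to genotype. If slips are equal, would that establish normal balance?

Your animals will be facing a version of something they know, and familiar challenges often provoke less, probably because of adaptation. Even chronically stressed cells can look untroubled on standard markers, possibly through feedback, while a sensitive reporter still detects the stress.

Your filming days could similarly let impaired mice learn enough to look normal. On the rotarod, a few sessions on a different protocol may conceal a clear deficit, even when both genotypes get them. For beams, I can only suspect it.

Report equal slips as a finding "after four days of beam experience, with compensation not excluded." To check, randomly hold back some littermates from filming and test everyone on the narrow beam at one age. Masking should show as a larger genotype gap among the newcomers.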